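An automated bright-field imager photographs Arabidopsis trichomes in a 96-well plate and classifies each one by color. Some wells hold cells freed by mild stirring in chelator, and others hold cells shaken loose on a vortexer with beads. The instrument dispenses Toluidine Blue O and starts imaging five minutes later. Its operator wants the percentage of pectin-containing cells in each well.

A wall turns purple only where dye has reached its acidic polysaccharides. Roughly, then, the fraction detected equals the fraction containing pectin multiplied by the share of those cells penetrated so far. At five minutes that second factor appears high for vortexed cells and low for stirred ones, probably because their walls are undamaged. The imager would misreport this lag as absent pectin. To bring the factor near one, keep the plate dark for about an hour before imaging, and reread it at two hours to verify that every group has leveled off.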